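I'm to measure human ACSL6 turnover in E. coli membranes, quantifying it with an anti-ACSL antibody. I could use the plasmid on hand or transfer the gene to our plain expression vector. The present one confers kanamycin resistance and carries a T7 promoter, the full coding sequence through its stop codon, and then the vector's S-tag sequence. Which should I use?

A tag downstream of this gene makes me pause, since added residues near a moving part can get in its way. A short C-terminal tag can make ACSL6 around tenfold slower than an N-terminal one does, probably by interfering with closure of the catalytic site. Labs differ on this, so such fusions need checking against untagged enzyme.

But that requires the tag to be translated. My insert keeps its stop codon, so the ribosome finishes at the last native residue, and recloning would give the identical protein. I'll use the plasmid on hand, subtract empty-vector rates, divide by the amount of ACSL6, and fit Vmax and Km.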